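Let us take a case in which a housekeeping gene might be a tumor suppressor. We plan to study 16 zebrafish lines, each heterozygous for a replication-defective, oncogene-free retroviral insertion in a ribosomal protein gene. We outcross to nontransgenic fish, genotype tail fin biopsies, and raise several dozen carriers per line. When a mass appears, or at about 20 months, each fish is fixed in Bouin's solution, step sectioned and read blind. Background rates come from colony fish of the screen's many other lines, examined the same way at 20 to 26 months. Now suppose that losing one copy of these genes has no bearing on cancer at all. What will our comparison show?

Your readout is a tumor visible in sections, whatever caused it, and old zebrafish develop some spontaneously. The question is whether anything besides ribosomal protein dosage would give your carriers more of them.

The insert itself is one candidate, since retroviruses can promote cancer. This one carries no oncogene and cannot spread to new sites, however, and your background fish come from other lines of the same insertional screen. Any general effect of carrying the provirus should therefore be represented in the background rate too. A particular insertion could activate a neighboring growth gene, but that would give an isolated high line. It is very unlikely to recur across many independent ribosomal protein loci.

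The timing also differs a little. Carriers are collected whenever a mass appears, whereas colony fish that reach 20 to 26 months may have lost some tumor-bearing tankmates earlier. To create a large excess, those early losses would have to make up most of the colony's tumors, which is unlikely when spontaneous tumors arise mainly late in life. The extra months of aging in the colony fish push the other way.

If losing one copy has no bearing on cancer, your carriers should show about the background incidence, perhaps slightly less because they are younger, with a similar mix of tumor types. For illustration, a 10% background would give about four affected fish in a line of 40, with chance spreading the lines from roughly one to eight. You would not see a large excess shared by many lines, so finding one would be real evidence for tumor suppression.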